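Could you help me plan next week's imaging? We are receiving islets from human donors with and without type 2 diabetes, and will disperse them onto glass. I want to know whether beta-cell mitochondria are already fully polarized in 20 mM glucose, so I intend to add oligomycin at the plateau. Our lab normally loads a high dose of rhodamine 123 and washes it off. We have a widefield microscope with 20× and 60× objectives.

Most people would outline whole cells at 20× and call any further fall hyperpolarization. That requires quenched mitochondrial fluorescence to stay constant, but oligomycin can dim it. Mitochondria outshine the cytosol at least tenfold, so slight dimming creates a convincing false response. This is established in insulinoma lines, and you will need to test for it in your primary cells.

1. Load 10 µg/mL dye for 30 minutes at 37°C and wash.
2. Use the 60× objective, ideally NA 1.4, at about 0.2 µm per pixel. Record baseline, glucose, oligomycin, and then 1 µM FCCP.
3. Spatially high-pass filter the series to retain mitochondria and discard diffuse fluorescence.
4. Take its maximum projection over time and draw nuclear regions untouched by mitochondria. Take the most care here, because one stray mitochondrion can dominate a region.
5. Measure those regions in unfiltered, background-subtracted images and divide by baseline. They track cytosolic dye, so hyperpolarization lowers them and FCCP should raise them.
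6. Compare nuclear, filtered mitochondrial, and whole-cell traces. A fall confined to the last two is not evidence of hyperpolarization.

Nuclear traces are semiquantitative and depend on mitochondrial content and starting potential, so confirm donor differences separately:

7. Equilibrate sister dishes for 2–3 hours with 7.5 nM TMRM, a bis-oxonol plasma membrane potential indicator, and 1 µM each of tetraphenylborate and zosuquidar. Keep these present while repeating the glucose and oligomycin additions.
8. Record 20 minutes of TMRM decay in valinomycin, antimycin, and oligomycin. Step potassium up to 80 mM, then depolarize fully with paraformaldehyde and gramicidin in high potassium.
9. Calculate millivolts with a kinetic dye-redistribution model, using measured mitochondrial volume fraction and dye binding.

Expect roughly 40 mV from glucose. Real oligomycin responses can occur in diabetic cells. A flat response suggests a nearly maximal potential and does not mean ATP synthesis is absent.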